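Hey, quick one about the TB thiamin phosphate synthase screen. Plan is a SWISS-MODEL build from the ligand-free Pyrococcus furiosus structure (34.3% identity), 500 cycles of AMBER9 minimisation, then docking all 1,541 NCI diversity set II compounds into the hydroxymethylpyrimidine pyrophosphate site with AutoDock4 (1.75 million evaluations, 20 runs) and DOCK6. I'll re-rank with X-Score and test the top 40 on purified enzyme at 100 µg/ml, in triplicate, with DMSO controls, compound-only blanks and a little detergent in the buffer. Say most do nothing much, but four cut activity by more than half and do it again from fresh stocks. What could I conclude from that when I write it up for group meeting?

Following a compound from the library to the final number, the first place it can go astray is the docking. A model built at 34% identity from a ligand-free template may have misplaced loops and side chains around the pyrophosphate site, so some poses will probably be wrong. That could leave good inhibitors among the 1,501 you never test, but it can't make an inactive compound inhibit purified enzyme. Even completely wrong poses would leave your four measurements standing.

Next the compound goes into buffer at 100 µg/ml, roughly 200 to 400 µM for typical molecular weights. It could precipitate, which would mostly cost you hits, or form aggregates that sequester enzyme. The detergent makes aggregation a less likely explanation, and the 36 largely inactive compounds argue against a general effect of loading or solvent. Fresh stocks deal with a degraded or mispipetted solution, although they share any impurity in the powder.

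Finally, thiamin phosphate has to become a signal. Your blanks catch compounds that add signal, but if you oxidise the product to fluorescent thiochrome, a compound could also consume oxidant or absorb the light. It would have to remove over half the signal, which is unlikely with excess oxidant unless it absorbs strongly at your wavelengths. Adding each hit to a product standard would check that quickly during follow-up.

You can conclude that the screen yielded four reproducible inhibitors of the purified enzyme, each reducing activity by more than half at 100 µg/ml under your assay conditions, for a hit rate of 10% among those tested. Present them as starting hits, with the poses as hypotheses. The result doesn't yet establish binding at the intended site, enrichment over random selection or activity against the bacterium. Dose-response curves and kinetics against hydroxymethylpyrimidine pyrophosphate are the natural next steps.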